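Few bacteria left inside an immune cell seems to mean that the cell has killed them. But the standard assay surrounds the cells with antibiotic, so a strain that frequently escapes alive dies outside and vanishes from the count. Only sampling briefly without antibiotic reveals the escapees.

A fading signal can equally mislead people testing drugs that stimulate cellular recycling. Their marker, LC3, is both made and destroyed by that process. Where recycling is already vigorous, an active drug can deplete the marker, and blocking its destruction prevents the fall.

In each case, faster removal is mistaken for something else because only the remainder is measured.

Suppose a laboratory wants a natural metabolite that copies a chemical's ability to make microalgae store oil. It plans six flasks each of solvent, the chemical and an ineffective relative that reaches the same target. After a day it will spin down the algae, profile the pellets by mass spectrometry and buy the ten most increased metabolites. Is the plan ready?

A pellet is another remainder. Molecules released into the broth would go uncounted like the escaping bacteria, and insisting on an increase repeats the LC3 mistake. The laboratory could pour away its best candidate. Because that molecule may survive outside, the broth is the first place to look.

In cultured fat cells, a metabolite that dwindles during drug treatment can produce the drug's effect when added, possibly because the cells export it. The evidence is slender, and algae may differ, but the plan should allow for it. Save and profile the broth. Rank increases and decreases alike by whether they occur with the effective chemical alone. Look up each in the raw broth data, bypassing the software's intensity threshold, and favour those that rise. Then add the leading molecules to fresh algae at several doses, measuring oil and survival.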